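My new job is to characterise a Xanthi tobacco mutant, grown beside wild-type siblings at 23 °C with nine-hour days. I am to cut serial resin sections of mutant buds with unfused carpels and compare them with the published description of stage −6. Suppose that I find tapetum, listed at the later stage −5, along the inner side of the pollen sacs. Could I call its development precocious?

An oblique cut might mimic an extra cell layer, but serial sections will let me follow the layer and exclude that.

The word "precocious" needs a measure of time, though, and mine would be the appearance of a different organ. A long-lasting appearance covers many ages. Anything that normally happens late within that span will seem early if I assign the whole span to its beginning. By calling every bud with open carpels stage −6, I could underestimate its anthers by about a stage and credit the mutation with perfectly ordinary development.

In fact, normal Xanthi under these conditions has an inner tapetum about two days before the carpel tips fuse. It is evident in pistils of roughly 0.6 mm, and the tips are still apart at 0.9 mm. My supposed result would therefore be no evidence of acceleration.

I need to section the siblings too, starting with carpels that are just arching. In each bud I'll measure the pistil in section and score fusion, inner tapetum and outer tapetum independently, then compare the lengths at which each appears. If the mutation alters pistil growth, I'll align by age instead, estimated for each genotype from daily corolla measurements and the intervals between successive flowers.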